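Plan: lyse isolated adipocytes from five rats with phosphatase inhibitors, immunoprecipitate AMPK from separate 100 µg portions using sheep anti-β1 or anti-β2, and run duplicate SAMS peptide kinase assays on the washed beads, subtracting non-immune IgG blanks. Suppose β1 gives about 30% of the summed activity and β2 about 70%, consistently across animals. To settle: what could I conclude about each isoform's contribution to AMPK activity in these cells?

I'm comparing portions of the same lysate with the same peptide, so protein input and assay conditions should largely cancel. The antibodies differ, though, and neither IgG subtraction nor agreement between rats corrects for unequal capture. How unequal would it have to be? For a true 50:50 split to read as 30:70, the β1 antibody would have to recover only about 43% as much of its target's activity as the β2 antibody does. A poor or inhibitory antibody could do that, but 100 µg of lysate contains little AMPK relative to the usual micrograms of antibody. A modest bias seems likelier than a reversed ranking. Blotting the supernatants and pellets for both isoforms would check depletion and cross-capture, and since each complex contains one β subunit, cleanly separated activities can be added.

I also wonder how well the beads represent the cell. Phosphatase inhibitors help preserve activating Thr172 phosphorylation, whereas washing removes the cell's own allosteric regulators. AMP sensing resides in the γ subunit present in both kinds of complex, so I have no particular reason to expect this to create a more than twofold difference, although it limits the claim to activity under the assay conditions.

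I would conclude that both isoforms contribute and that β2 complexes carry most of the AMPK activity in these isolated rat adipocytes, about 70% of the recovered activity against 30% for β1. I would treat those percentages as shares of the whole lysate's activity once depletion is confirmed, and would not read them as protein abundance.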